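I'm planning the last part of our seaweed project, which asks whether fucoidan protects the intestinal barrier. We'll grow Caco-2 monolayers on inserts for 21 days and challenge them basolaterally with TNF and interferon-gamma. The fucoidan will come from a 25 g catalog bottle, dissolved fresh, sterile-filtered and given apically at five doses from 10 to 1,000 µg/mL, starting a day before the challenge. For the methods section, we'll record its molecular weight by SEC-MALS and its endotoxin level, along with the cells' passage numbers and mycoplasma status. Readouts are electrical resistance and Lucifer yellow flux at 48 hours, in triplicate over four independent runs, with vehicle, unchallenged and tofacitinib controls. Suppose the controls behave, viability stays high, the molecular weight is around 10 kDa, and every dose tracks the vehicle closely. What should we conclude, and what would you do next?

That result would show that the contents of this bottle, given apically, did not protect these monolayers. I would hesitate to attach the name fucoidan to the conclusion yet.

The assay itself looks sound. Tofacitinib shows that the damage is preventable, two readouts agree over four runs, and high viability argues against toxicity cancelling a benefit. A hundredfold dose range with pretreatment makes a missed window fairly unlikely, and a soluble 10 kDa polymer should pass a sterile filter easily. Tofacitinib does enter cells, whereas a charged polysaccharide will mostly stay on the side opposite the cytokines. However, an ingested compound faces the same obstacle, so apical dosing suits your question.

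What separates the two treatments more seriously is that tofacitinib is a defined molecule, while your test material is identified only by its label. SEC-MALS gives size and the endotoxin assay detects one contaminant, but neither shows that the powder is a sulfated fucose polymer. Native fucoidans commonly run to tens or hundreds of kilodaltons, so 10 kDa deserves attention. It could be a legitimate low-molecular-weight grade, but it also fits material degraded and desulfated during extraction, or a product dominated by laminarin or a glucan filler. Any of these could give a clean, flat response, and every run from the same bottle would share the fault. I cannot tell which you have, but the risk is substantial enough to settle before writing up.

Before growing more cells, send this lot for monosaccharide composition and bound sulfate analysis. If it is fucose-rich and well sulfated, roughly 20 percent or more by weight, report a negative result for this low-molecular-weight preparation in this model and finish there. If it is not, repeat the same experiment with a compositionally verified fucoidan, ideally from your own seaweed species, because your question will still be untested.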